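Glance at a sea urchin embryo given plenty of Smad6, and you might think that the signal BMP patterns its entire outer layer. Smad6 inhibits BMP, after all, and the whole layer changes identity. But high doses also suppress responses to another signal, Nodal, probably through related machinery.

Or inject clodronate liposomes into a mouse's belly to kill the macrophages there. You'll lose most liver macrophages too, and may blame the wrong cells for what follows. Both tools do more than their labels say.

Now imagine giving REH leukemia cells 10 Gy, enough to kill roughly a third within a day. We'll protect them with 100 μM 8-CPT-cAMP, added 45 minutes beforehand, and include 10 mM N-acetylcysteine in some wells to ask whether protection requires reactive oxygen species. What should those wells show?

Once more we're trusting a label, and any unlisted action will land in our result. "Antioxidant" is the label now, and extra killing would masquerade as a need for oxidants. Analogy can't tell you whether that happens, so I will: expect around two-thirds to die, more than with radiation alone.

N-acetylcysteine and 8-CPT-cAMP together cause apoptosis even in unirradiated cells, and scavenging doesn't seem to explain it. So pretreat with 100 μM ascorbate for an hour instead, and confirm that oxidant levels drop. Then compare the unirradiated combination with each compound alone and with vehicle. Only if the combination is harmless should you interpret the irradiated wells.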